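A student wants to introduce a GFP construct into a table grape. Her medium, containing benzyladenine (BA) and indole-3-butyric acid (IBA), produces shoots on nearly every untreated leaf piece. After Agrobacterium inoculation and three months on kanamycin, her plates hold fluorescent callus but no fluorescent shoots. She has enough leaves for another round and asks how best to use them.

**1. Should she infect harder or add more IBA?**

Neither is the best next move. Lasting fluorescence shows that DNA is getting in. Her medium was chosen on untreated tissue, and infected cells under selection may need different hormones. Auxins are not interchangeable, so every IBA dose could fail where indole-3-acetic acid (IAA) succeeds.

**2. What should she set up?**

She should compare both auxins on inoculated leaves under kanamycin, crossing 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L of each with 1.5, 2.0, 2.5 and 3.0 mg/L BA. Each explant keeps its combination from preculture through shoot formation. If leaves are scarce, she can use 2.5 mg/L BA with 0.4 mg/L IAA, neighboring doses and a small IBA control. That starting point has thin support from one cultivar, so the neighbors matter.

**3. How does she pick the winner?**

She counts independent GFP-positive shoots per inoculated explant. At an optimistic 2%, each treatment needs about 150 explants for a 95% chance of any shoot. Rooted plants still need molecular confirmation.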